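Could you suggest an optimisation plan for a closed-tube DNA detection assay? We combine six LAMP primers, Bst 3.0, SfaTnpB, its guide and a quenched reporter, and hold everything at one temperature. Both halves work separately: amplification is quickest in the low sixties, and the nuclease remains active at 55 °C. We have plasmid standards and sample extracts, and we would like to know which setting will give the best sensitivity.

Expect about 46–48 °C for 40 minutes. Every activated nuclease cleaves many reporters, so amplification too weak for a gel is sufficient, and protecting cleavage matters most. A conventional 50–65 °C gradient can miss the optimum entirely. Even at 55 °C, the combined reaction may amplify yet stay dark.

1. Scan the full mix from 42 to 54 °C in two-degree steps, using about 1,000 copies and paired blanks. Score only reporter signal above blank.
2. Measure cleavage on equal amounts of heat-inactivated amplicon with primers, polymerase, both or neither.
3. If you find inhibition, try one-third primers and about 30% less polymerase and other LAMP reagents, keeping 250 nM nuclease, 750 nM guide and 250 nM reporter.
4. Retest the cooler settings down to a few copies per microlitre. Take whichever reliably detects the least template within a fixed time with clean blanks, widening the scan if an endpoint wins.
5. Verify extracts and close non-targets against qPCR, since cooling may encourage mispriming.

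Support for these figures is narrow, and settings below 46 °C are exploratory, so trust your own scan.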